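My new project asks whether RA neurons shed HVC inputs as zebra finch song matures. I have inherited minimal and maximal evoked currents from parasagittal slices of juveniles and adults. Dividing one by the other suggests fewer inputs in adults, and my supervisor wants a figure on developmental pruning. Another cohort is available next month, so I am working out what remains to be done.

An axon removed by the blade looks just like one removed by development. These fibers need not run parallel to the midline merely because HVC and RA lie about equally far from it. If flat sections sever a larger share in adults, I could get apparent pruning from geometry alone.

The next cohort therefore needs a checked cutting plane. My starting point is 300 µm sections from hemispheres lying medial face down on a 26° wedge, dorsal edge at the low end. Support for that value is anecdotal. At each age, I'll leave one hemisphere flat in pilot birds and see whether tilting raises maximal currents while single-fiber amplitudes stay similar. Failing that, I'll verify the orientation and explore neighboring angles before standardizing.

Only then will I divide each cell's saturated current by the mean single-fiber current for its age, cross-checking against the inverse of the mean within-cell ratio of single-fiber to maximal current. Even these counts will be minimum estimates. The inherited ones cannot establish pruning by themselves.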